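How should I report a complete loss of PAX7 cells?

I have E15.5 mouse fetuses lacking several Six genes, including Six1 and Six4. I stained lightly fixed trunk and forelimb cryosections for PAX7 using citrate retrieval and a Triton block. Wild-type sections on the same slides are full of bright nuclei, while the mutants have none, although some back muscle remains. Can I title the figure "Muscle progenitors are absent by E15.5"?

Not yet. SIX proteins act upstream of Pax7, so surviving progenitors may contain too little PAX7 for your stain to detect. Sharing a slide with wild type shows that the procedure finds normal amounts of protein, but a dim population could still read as zero.

The most useful change is to work out the staining on the mutant itself, with cold acetone among the treatments. Use the remaining back muscle, because limbs lacking Six1 and Six4 have no muscle in which to test sensitivity.

1. Rehydrate adjacent 10–12 µm sections in PBS. Assign them to citrate only, acetone only, or citrate followed by acetone, each with a no-primary control.
2. Heat the citrate groups in pH 6 citrate at 95°C for 15 minutes, and let them cool for 20 minutes.
3. **Immerse the acetone groups in acetone at −20°C for 10 minutes, then air-dry for 10 minutes.**
4. Block everything in 5% horse serum with 0.5% Triton for 1–3 hours at room temperature.
5. Incubate with primary overnight at 4°C, wash, and add secondary for 45–60 minutes at room temperature.
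6. Pick the treatment giving the clearest specific nuclear signal in the mutant, and repeat both genotypes with it.

The comparison matters because support for acetone is thin and qualitative. It can also damage other epitopes and fluorescent reporters.

If you still get zero, confirm that the protocol finds progenitors in mutants where they persist, perhaps at a younger age. Check MYOD and myogenin or a lineage reporter too, since cells may have differentiated or simply lost PAX7. Stain for myosin so that you can express counts per muscle area. Report number and brightness separately, comparing brightness only between identically processed sections.

For now, your title should be "No PAX7-positive cells were detected under these conditions."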